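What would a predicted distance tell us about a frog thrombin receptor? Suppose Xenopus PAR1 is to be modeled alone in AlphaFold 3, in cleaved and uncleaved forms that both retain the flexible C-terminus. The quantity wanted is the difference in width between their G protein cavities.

Simply subtracting widths assumes that both cavities are vacant. Yet AlphaFold 3 frequently inserts unpartnered human PAR1's tail into its cavity. Should that carry over to frogs, the subtraction would involve filled sites.

All coordinates are generated jointly, so width depends on the whole input. Deleting output atoms changes no remaining distance. Isolating the tail's contribution therefore requires another prediction.

Hence, look for insertion first. If it appears, try the same seeds with sequences ending after helix 8, which follows the last membrane helix. If either width distribution shifts, subtract using identically truncated forms.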